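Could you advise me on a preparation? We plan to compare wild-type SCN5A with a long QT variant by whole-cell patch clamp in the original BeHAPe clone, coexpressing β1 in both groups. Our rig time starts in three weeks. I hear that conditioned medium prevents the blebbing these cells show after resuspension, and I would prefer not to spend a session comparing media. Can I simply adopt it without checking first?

Yes, you can. This clone blebs and becomes unpatchable when resuspended in fresh medium, and it stays smooth in conditioned medium. A preliminary comparison makes sense for a related clone or another delicate line, but you do not need one.

Start now, because production takes more than a week. Bring a 100 mm dish of BeHAPe cells to confluence in IMDM with 10% fetal calf serum, and continue the culture for seven more days. Harvest the medium, pass it through a 0.22 µm filter and store it at 4 °C. Use it from the first wash through to replating. Your β1 coexpression is no reason to skip this, since cells can still bleb with subunits restored.

Go easy with the pipette, as the odds are that shear adds to the trouble. One convenient timetable is to replate 24 hours after transfection and patch the next day, inspecting the membranes first.

Recordings will still accumulate slowly. Keep the project to your two groups, and prepare both in conditioned medium from the first session.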